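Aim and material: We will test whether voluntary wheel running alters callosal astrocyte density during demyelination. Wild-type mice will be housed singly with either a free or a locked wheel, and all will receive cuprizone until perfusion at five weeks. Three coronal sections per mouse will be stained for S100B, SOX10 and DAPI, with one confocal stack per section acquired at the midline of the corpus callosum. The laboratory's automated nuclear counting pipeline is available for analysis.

Marker choice: We will count with S100B. A counting marker must label most astrocytes in the region and condition sampled, and S100B can fall short by about a third in the lateral callosum. Our sampling is confined to the midline of demyelinating animals, where very few GFAP-positive cells lack it. The standard pipeline is therefore appropriate, with no change of marker or adjustment to the counts.

Scoring: Nuclei will be segmented in three dimensions and accepted if they are S100B-positive and SOX10-negative, which removes labeled oligodendroglia. Thresholds will be fixed before group identities are revealed. An observer unaware of housing will count a subset of stacks from each group to verify the software.

Statistics: Each mouse will contribute one density, calculated as its accepted cells divided by its total sampled volume. We will compare groups with Welch's t-test and give the mean difference with a 95% confidence interval. Findings will be stated for S100B-positive astrocytes in the demyelinating callosal midline.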